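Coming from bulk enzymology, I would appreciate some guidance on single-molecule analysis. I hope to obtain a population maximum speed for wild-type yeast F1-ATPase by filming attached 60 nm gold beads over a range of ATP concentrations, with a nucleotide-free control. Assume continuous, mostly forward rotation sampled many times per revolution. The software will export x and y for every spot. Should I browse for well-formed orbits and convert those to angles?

Each exported track combines a bead's small circular motion with noise. When the orbit is wide relative to that noise, you see a ring. Otherwise, a working motor draws a blob. Angle tracking fails on blobs because points stray across the center and turns go missing. The rotation still appears in a power spectrum, however, as excess power in one direction at the turning frequency.

This affects your answer. For wild-type yeast F1 carrying 60 nm gold, browsing for rings and timing their angles produces a Vmax about 20% lower than selecting and measuring spectrally. A preference for slow beads is the suspected main cause, with a possible contribution from the estimators themselves. Km is similar and the Michaelis-Menten fit is good in both cases.

Begin with all the spots. Eliminate pairs, which brightness or orbit radius will identify, and any track that passes from one bead to another. Combine the coordinates into z = x + iy and calculate the two-sided power spectrum. One side holds forward power, F, and the other holds reverse power, R.

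Rate each bead's directionality with sum(F − R)/sum(F + R). Use half the frame rate as the upper limit. For the lower limit, which excludes drift, take whichever is smaller of 10 Hz and 5% of typical speed. Should a bead pause, analyze its longest segment above one-third of its maximum speed. Fit F − R with a Gaussian, whose center is the rotation rate in revolutions per second.

Reasonable opening criteria are a score of 0.15 or more overall, 0.2 or more while spinning, and a Gaussian area reaching 80% of the area under F − R. Estimate false positives from your control and from apparent reverse rotors, and revise the score criteria if necessary.

Finally, fit the Michaelis-Menten equation to the mean accepted speed at each ATP concentration, and report that Vmax as a spectral estimate.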